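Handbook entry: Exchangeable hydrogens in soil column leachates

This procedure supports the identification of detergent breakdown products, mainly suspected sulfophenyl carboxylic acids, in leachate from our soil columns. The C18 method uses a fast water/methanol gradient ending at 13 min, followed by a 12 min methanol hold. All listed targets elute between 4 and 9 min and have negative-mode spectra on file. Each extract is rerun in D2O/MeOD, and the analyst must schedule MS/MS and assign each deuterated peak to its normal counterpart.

1. Center each acquisition and matching window on the normal retention time, starting at ±0.4 min. Deuterated eluents can bring long-tailed surfactants forward by many minutes when they normally elute in the methanol hold. Every target here leaves during the gradient, where shifts are usually a few tenths of a minute or less, so narrow windows are appropriate.
2. Run standards in both eluents and adjust the margin if necessary, because the small shifts depend on the column and gradient.
3. Add (n−1) × 1.00628 to each normal negative precursor, where n counts hydrogens on O, N or S in the neutral molecule. One exchanged site is lost on ionization.
4. Put these masses on an inclusion list. Expect about half the usual signal, which may be too little for automatic selection.
5. Isolate about 1 m/z and check exact masses, since a carbon-13 peak sits just 0.0029 Da below a one-deuterium peak.
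6. Accept pairs that agree in time, mass and fragmentation. Count hydrogens from the precursor, because fragments can acquire deuterium in the collision cell.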